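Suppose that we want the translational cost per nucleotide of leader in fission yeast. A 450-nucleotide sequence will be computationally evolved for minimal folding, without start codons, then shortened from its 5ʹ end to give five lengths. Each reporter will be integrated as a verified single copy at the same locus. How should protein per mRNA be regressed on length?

Copy number, the usual source of anxiety, is fixed by the integration scheme. The harder problem is that the predictor measures both distance and the quantity of a highly selected filler. When selection makes some ingredient common, its count rises with the amount of filler, and regression credits the effects of both to whichever was entered.

Selecting against folding can make short cytosine-rich motifs common. These are reported to repress initiation in budding yeast, where they probably inflate apparent length costs. In fission yeast this is only a suspicion, but if it holds, our cost per nucleotide will be too high.

The analysis must therefore begin before synthesis, with a plot of motif count against length. If they rise together, these five constructs cannot separate them. Build a series that excludes the motifs, holding the first 45 nucleotides and start context constant so that recruitment is comparable. Add a motif-rich leader of the greatest length with the same ends, which should give less protein per mRNA if the suspicion is right. Fit the length slope to the motif-free series alone.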